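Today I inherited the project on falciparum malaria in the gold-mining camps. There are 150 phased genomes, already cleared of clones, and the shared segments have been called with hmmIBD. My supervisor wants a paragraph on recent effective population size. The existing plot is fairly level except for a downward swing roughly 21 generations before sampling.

I need to look for siblings first. Their segments, under 1.5 generations old, can bend IBDNe here despite accurate calling. A stricter length filter would keep them and damage older estimates, so I am staying at 2 cM.

I will compute each pair's shared fraction of the map and refit after pruning above 0.5, 0.35 and 0.25. That shortcut is unvalidated and can inflate recent sizes. Since labs' findings disagree, I will check it against deleting young segments from a smooth simulation. Without outside support, my paragraph will call the swing a possible artifact.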